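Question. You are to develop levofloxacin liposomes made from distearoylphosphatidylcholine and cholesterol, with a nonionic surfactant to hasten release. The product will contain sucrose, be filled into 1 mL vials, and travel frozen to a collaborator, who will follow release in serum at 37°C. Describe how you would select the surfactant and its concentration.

Model answer. The product will undergo freezing between formulation and use. Additives that perform well in a liquid can fail at that step, and chemical kinship is a poor guide to which will. If the cargo crystallizes as well, its dissolved concentration falls and release slows.

A selection made on fresh suspensions could therefore send the collaborator clumped lipid, or a slower product than promised. For this drug and lipid, both are only suspicions.

They arise from ciprofloxacin liposomes, which agglomerate when frozen with polysorbate 80 despite sucrose, but not with polysorbate 20 or Brij 30. The reason is unknown. Even the compatible pair mainly give a burst, leaving the remainder to release at about half the unfrozen rate.

I would therefore select on thawed samples, starting with 0.05%, 0.1% and 0.2% of each compatible surfactant and 4:1 sucrose to lipid by weight. I would include unfrozen and surfactant-free frozen controls, and discard candidates with deposits or rising turbidity within thirty minutes of thawing. For the survivors, I would measure initial free drug separately from release of the remainder. If none hastened the latter, I would develop an unfrozen product.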